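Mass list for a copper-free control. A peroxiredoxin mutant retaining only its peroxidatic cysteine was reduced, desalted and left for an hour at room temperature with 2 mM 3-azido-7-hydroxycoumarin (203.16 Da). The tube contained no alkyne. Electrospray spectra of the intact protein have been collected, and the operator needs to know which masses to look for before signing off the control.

A quick sign-off listing only the parent mass could miss two products. At millimolar concentration, an aryl-type azide can modify a reactive thiol within an hour, without copper or alkyne. Nitrogen leaves and a sulfenamide forms, so search at 203.16 − 28.01 = +175.15 Da relative to reduced protein. Also search for sulfur loss at −32.06 Da, extending the deconvolution window below the parent. Do not assume that unmodified protein dominates. The evidence covers only one protein and one azide, so check that blocking the thiol beforehand removes both peaks.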